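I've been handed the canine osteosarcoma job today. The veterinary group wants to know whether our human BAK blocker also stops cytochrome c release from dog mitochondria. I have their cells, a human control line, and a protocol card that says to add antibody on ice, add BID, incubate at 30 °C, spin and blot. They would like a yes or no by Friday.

I need the antibody bound before BID arrives, because release cannot be undone. Dog BAK might bind slowly, perhaps because a loop covers the site, so ice could give me a false "no" beside a perfect human control. I'll pre-incubate both species with 0.1 mg/mL antibody for 30 minutes at 30 °C, alongside iced duplicates, and add BID afterward. Warmed tubes without BID, with and without antibody, will reveal heat-induced leakage. I don't know that warming helps in dogs, but I won't judge reactivity until I've compared those lanes.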